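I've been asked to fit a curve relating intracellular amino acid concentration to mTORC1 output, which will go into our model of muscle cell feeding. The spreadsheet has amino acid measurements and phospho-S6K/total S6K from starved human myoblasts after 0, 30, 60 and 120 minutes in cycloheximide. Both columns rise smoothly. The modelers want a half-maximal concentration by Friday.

A fit would credit amino acids with the entire rise, yet each later sample has also gone longer without making NPRL2. That GATOR1 subunit helps suppress mTORC1 in starved cells. Taking a 15-minute half-life, 2^(−t/15) leaves 25% at our first treated point and about 6% at the second. The model could end up too sensitive to feeding.

I can't subtract this out. The half-life applies to tagged, overexpressed protein, ours may be steadier, and the effect of its loss on this signal is unknown.

The parameter needs drug-free data, so I'll request the following:

1. Withdraw amino acids for 50 minutes, using dialyzed serum.
2. Return a warm, pH-neutral mixture containing glutamine at graded doses up to normal medium levels, including a mock addition. Hold serum and glucose fixed.
3. Harvest after 10 minutes for intracellular amino acids and phospho-T389/total S6K.

I'll fit those values. The existing series has no NPRL2 measurements or early samples, so I'll label it a translation inhibition time course and tell the modelers their number must wait.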